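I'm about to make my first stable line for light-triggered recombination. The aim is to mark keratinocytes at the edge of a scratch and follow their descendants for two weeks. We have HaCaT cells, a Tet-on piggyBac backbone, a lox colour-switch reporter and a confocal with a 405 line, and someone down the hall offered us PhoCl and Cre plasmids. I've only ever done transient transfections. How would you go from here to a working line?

I'd build it in two steps, reporter first and then doxycycline-inducible, light-activated Cre, since leaky recombination is permanent. Allow about three months.

1. Check the gifted plasmids. Build Cre-PhoCl-ERT2-ERT2, with full-length Cre and about seven glycine-serine residues between the oestrogen receptor (ERT2) domains, so one cut removes both cytoplasmic anchors. ER-PhoCl-Cre-PhoCl-ER can photoconvert without recombining in stable cells, possibly because it needs two cuts. Test your fusion transiently with your reporter and 405 nm light before cloning it into the Tet-on backbone.
2. Get a piggyBac transposase plasmid and run kill curves for two different antibiotics, starting around 0.5 to 2 µg/mL puromycin and 2 to 10 µg/mL blasticidin.
3. Integrate the reporter, ideally also by piggyBac, and confirm that plain Cre switches it. Nucleofection helps because HaCaT cells transfect poorly.
4. Deliver the Cre construct with transposase at about 3:1. Select from 48 hours until untransfected controls die, using tetracycline-free serum.
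5. Sort unswitched single cells and screen 12 to 24 clones with and without doxycycline and light. Freeze uninduced stocks of those with the lowest background, good switching and normal scratch closure.
6. Induce for 24 hours, titrating doxycycline from 1 to 5 ng/mL, since leak rises with expression. Wash out, scratch and illuminate the edge promptly. Titrate the 405 dose by watching PhoCl's green fluorescence fade, then score survival at 48 to 72 hours and switching at five to six days.

Gridded dishes make the edge easy to find again. Expect some leak, and use an induced, unilluminated scratch to measure your two-week background.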